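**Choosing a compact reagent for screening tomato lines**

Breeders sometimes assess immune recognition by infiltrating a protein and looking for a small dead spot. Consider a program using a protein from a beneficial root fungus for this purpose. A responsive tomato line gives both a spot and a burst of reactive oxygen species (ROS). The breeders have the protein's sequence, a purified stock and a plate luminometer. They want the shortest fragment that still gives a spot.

Use synthetic peptides to locate the recognized region, and carrier fusions to decide which fragments kill. A free peptide can induce ROS without leaving a spot even when the identical segment is lethal as a fusion. Judging spots by peptides alone could discard the very fragment the breeders need.

1. Assay overlapping 30-mers on leaf discs with luminol at 1 µM, and repeat negatives at 10 µM. Trim the region common to active peptides, comparing half-maximal concentrations (EC50) to define a core.

2. In E. coli, express the core, successive truncations and the core with four native residues on either side, each behind a His tag and maltose-binding protein (MBP). Purify on nickel resin. Do not remove the carrier.

3. Titrate the whole protein from about 1 nM to 1.5 µM. Choose one molarity for all fusions, well above its EC50 for death. For an EC50 around 20 nM, 1 µM is reasonable.

4. Give every leaf the full-length fusion and identically purified MBP. Compare the free and fused core as well. Read spots on days two to five in three independent experiments.

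5. Reject a fragment at that dose only if its fusion repeatedly looks like MBP while a longer fusion kills. Verify its mass, because losing such a small insert barely shifts a gel band.

6. Scan with alanine substitutions, using fusions for spots and peptides for ROS. Shared essential residues support one epitope. Confirm that inactivating changes remove both responses from the whole protein.

State the readout, format and dose for each minimum, as ROS and death boundaries may differ. The format effect is known from one protein family in Nicotiana benthamiana, so step 4 must establish whether it applies in tomato. If the free core kills reliably, the breeders can use peptides. If only the fusion does, they should screen with the fusion.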